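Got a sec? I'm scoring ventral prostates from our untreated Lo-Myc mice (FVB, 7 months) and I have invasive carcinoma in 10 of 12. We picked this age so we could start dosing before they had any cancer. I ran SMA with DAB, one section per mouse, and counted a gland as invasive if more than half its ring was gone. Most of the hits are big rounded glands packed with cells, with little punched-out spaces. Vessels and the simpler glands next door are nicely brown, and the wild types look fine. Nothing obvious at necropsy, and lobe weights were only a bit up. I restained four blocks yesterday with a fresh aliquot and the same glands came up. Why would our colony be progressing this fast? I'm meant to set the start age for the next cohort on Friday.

Your colony is probably fine, and you're counting cribriform high-grade PIN as cancer. Rounded glands with punched-out spaces fit this lesion, which often loses nearly all its muscle ring without invading but usually keeps some basal cells. Lo-Myc invasion usually appears around 10 to 12 months.

Before Friday:

1. Rescore blind on H&E, requiring irregular nests or single cells in the stroma, often with a stromal reaction.
2. Cut three deeper levels through doubtful glands and stain basal cells with keratin 5 or p63, using benign glands as controls. Call definite carcinoma only where infiltrating glands lack basal cells across levels, and count small stromal buds separately as apparent microinvasion.
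3. Show a mouse pathologist your worst five.

If it's all PIN, seven months works for dosing before invasion, ideally with a few baseline mice to confirm. If invasion is real or still unresolved, start at three to four months and check breeder records for a Hi-Myc mix-up.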